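Someone blotting oxidant-treated cells would naturally assume that a vanished monomer band has moved into the larger complexes above it. Yet most of the protein can remain at monomer size, probably modified so that the antibody overlooks it. Chemical reduction after separation brings it back into view.

Microscopists face a similar trap in mouse eggs recovering from DNA damage without microtubules. The TUNEL stain for breaks dims, suggesting repair, while an independent assay still finds damage. Disordered chromosomes probably exclude the labelling enzyme. In both settings, lost detection passes for lost target.

Consider this when bringing membrane proteins to our facility.

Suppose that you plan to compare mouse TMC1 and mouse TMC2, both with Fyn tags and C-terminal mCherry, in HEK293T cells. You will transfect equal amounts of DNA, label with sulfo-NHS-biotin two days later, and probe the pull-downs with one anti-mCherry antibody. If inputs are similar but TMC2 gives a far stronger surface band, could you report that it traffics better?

That comparison assumes equally approachable sites, and whichever target is more obstructed will seem scarcer. The biotin reagent stands where the antibody or enzyme stood, with extracellular lysines as its targets. You risk assigning TMC1 a trafficking defect that it doesn't have. Unlike the oxidised monomer, it has no established treatment to restore detection.

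Fyn-tagged mouse TMC1 reaches the surface and produces currents but biotinylates weakly, whereas mouse TMC2 labels well. Inaccessible lysines are the probable explanation, based only on modelling. Your bands therefore could not rank delivery.

Book confocal time and coexpress EGFP-CAAX, with ER-retained controls. Holding acquisition and threshold rules constant, calculate each cell's Manders fraction of marker intensity overlapping mCherry. Expect roughly 0.5 for lipid-tagged TMCs and near zero without the tag. Report a difference only if it is large across independent transfections and confirmed in plasma membrane fractions, normalised to Na/K-ATPase and checked for ER contamination.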